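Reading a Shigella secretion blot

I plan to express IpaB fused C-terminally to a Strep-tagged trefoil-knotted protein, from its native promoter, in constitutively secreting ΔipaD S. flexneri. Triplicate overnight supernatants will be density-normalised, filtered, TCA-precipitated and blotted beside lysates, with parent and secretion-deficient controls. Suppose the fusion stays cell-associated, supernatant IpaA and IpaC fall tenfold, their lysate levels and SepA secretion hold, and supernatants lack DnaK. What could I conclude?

What my supernatant blot measures is the IpaA and IpaC accumulated outside the cells overnight. That could fall because less is made, because the cells are sick, or because export is impaired, so I need to see which of these fits the whole pattern.

I first wonder whether the knotted protein is simply toxic or suppresses effector synthesis. To explain a tenfold drop in density-normalised samples, that would have to be a severe disturbance, and I would expect depleted effectors in the lysates, reduced SepA or leaked DnaK. I see none of these. SepA is an autotransporter that leaves independently of the type III system, so its persistence argues against a general export failure and against losses during filtration or precipitation. Steady lysate levels do not prove identical synthesis rates, but they show that substrate is available and is not getting out. General toxicity is therefore a poor explanation.

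I also consider whether extra IpaB could tie up IpgC, the chaperone it shares with IpaC. That might affect IpaC, but IpaA uses Spa15 and falls just as far, while IpaC remains at its normal level in the cells. Native-promoter expression also makes gross overloading less likely. The defect looks to be at a step that these substrates share.

I would conclude that the fusion is not secreted and selectively inhibits type III secretion of other substrates, without evidence of general toxicity or lysis. That is what I would expect if IpaB engages the apparatus and the knotted domain cannot unfold to follow it, so obstruction is my likeliest reading. The blot does not locate the stalled protein, so before claiming that it is threaded through the channel, rather than stuck at the entrance, I would look for it in isolated needle complexes.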